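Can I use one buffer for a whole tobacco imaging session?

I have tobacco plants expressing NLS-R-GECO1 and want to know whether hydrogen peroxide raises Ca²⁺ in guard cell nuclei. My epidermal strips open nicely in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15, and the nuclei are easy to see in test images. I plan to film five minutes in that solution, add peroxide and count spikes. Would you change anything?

Leave the CaCl₂ out of your recording solution. Open the strips as you do now, then take the baseline and deliver peroxide in the same recipe without added calcium. In Arabidopsis guard cells, 20 µM CaCl₂ can set nuclei spiking despite 50 mM KCl, so you could end up crediting peroxide with spikes caused by the buffer.

The evidence is limited and may not extend to tobacco. Film unstimulated strips in both solutions for a whole session, checking that those without calcium stay flat, and confirm that cells can still respond.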